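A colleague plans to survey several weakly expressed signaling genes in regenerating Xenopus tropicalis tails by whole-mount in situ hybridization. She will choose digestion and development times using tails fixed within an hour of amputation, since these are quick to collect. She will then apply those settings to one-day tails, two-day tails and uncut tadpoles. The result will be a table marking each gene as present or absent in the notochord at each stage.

The main change I recommend is to choose the conditions on healed tails. In the related X. laevis, a protocol that stains a freshly cut notochord can leave it faint a day later and blank in intact animals. The evidence is qualitative and covers two weakly expressed genes, but her targets are also scarce, and her table could fill with false absences. The likely reason is that the cut admits reagents until epithelium covers it.

Before the survey, she should do the following for each probe.

1. Fix a batch of one-day tails, and afterward remove the healed tip from half, just far enough back to expose the notochord.
2. Divide both the recut and the healed tails between antisense and sense probes.
3. Add tails fixed immediately after amputation to show that the run worked.
4. Process everything together under her ordinary conditions.

If stronger conditions prove necessary, one combination that works for the two X. laevis transcripts is 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. It is not known which parts are essential. She can start the enzyme at the conventional 10 µg/mL at room temperature and adjust on healed tropicalis tails, extending the sense controls equally. Settings that suit these may still fail in uncut tadpoles, so she should open some of those after fixation as well.

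The comparison then determines how each gene is handled. Color that also appears with sense probe counts as background. Specific staining in both one-day groups means that her protocol can stay. Faintness in both calls for longer development first, with low or falling expression still possible. Specific staining in recut tails alone means that she should open the survey samples after fixation, or permeabilize them more, before filling in the table.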